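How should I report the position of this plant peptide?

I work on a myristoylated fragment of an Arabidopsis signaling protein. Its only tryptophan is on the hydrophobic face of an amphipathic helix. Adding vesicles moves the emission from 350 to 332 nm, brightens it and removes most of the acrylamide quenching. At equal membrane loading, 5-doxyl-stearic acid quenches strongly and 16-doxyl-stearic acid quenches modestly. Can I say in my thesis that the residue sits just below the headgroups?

Dismissing your doxyl results just because the peptide carries a lipid would throw away a sound answer. The troublesome case is an anchored peptide that responds to 16-doxyl and ignores 5-doxyl. There, the supposedly deep label may be looping up to a tryptophan in water, making it seem buried.

In your samples both probes work, and the shallow one wins, so you have no misleading deep signal to explain. The blue shift and acrylamide protection also support insertion of the helix face.

Go ahead with the standard analysis. Subtract vesicle blanks, correct for dilution and fit each probe's linear range to I₀/I = 1 + Ksv[Q]. Here I₀ and I are the intensities without and with probe, and [Q] is its membrane concentration. Give both Ksv values with their uncertainties, and assign the residue to the zone of the stronger quencher.

So yes, you can write that the tryptophan is shallowly inserted, around the upper acyl chains. Avoid an exact distance, since each label samples a band of depths.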